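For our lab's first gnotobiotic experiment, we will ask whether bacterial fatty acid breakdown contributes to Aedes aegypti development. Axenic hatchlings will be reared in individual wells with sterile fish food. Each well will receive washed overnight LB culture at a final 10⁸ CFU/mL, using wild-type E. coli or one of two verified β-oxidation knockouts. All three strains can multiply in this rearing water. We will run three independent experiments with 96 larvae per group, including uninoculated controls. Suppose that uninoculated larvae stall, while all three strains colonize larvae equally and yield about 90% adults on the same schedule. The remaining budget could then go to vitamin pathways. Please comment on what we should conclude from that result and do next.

Stalled controls and about 90% adults in every inoculated group would show that the bacteria support development. Whether the knockouts' success excludes fatty acid breakdown depends on what actually differed between the strains in the wells.

Unequal colonization is ruled out by the stated result. A failed deletion is unlikely with two verified mutants, and 288 larvae per group should expose any large effect. E. coli is known to have a second, largely anaerobic β-oxidation route, which could limit the claim depending on the genes removed, but nothing here specifically indicates compensation.

The inoculum raises a more direct problem. All strains were built from LB, where growth runs mainly on amino acids and β-oxidation is largely dispensable. They therefore arrive with much the same biomass and vitamin stores, which washing does not remove. At 10⁸ CFU/mL, they are probably already near the density that the wells can support. Larvae eat bacteria, so this ready-made supply could cover much of their need with little bacterial growth on fish food, whose lipids are where the mutations should matter.

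The ability of all three strains to multiply in the water does not show that they had to, or that they would provision larvae equally while doing so. Equal colonization could simply reflect equal heavy loading. The identical schedule does not settle it either, since development may be running at its maximum rate in all groups. Masking is a risk, not an established explanation, but none of the observations excludes it.

The conclusion that can be held confidently is that these genes are dispensable when larvae receive a large LB-grown inoculum. Because the strains can grow in the wells, the broader question is cheap to test.

Before the budget moves to vitamins, the comparison should be repeated at about 10⁴ CFU/mL alongside the original dose, so that nearly all bacterial biomass must be made on the rearing diet. Delayed pupation or fewer adults with both knockouts would indicate a contribution, possibly through bacterial growth itself. If the strains still match, vitamins should get the money.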